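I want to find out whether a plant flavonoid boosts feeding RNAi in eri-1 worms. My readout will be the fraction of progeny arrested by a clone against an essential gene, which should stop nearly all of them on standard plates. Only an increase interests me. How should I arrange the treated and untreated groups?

Normally I would titrate to 50% arrest and discard anything much weaker, but that could waste a good assay. In lin-35 worms, 2:1 cel-1:vector food with 24-hour adult feeding leaves about 5% arrest, while adding an hpl-2 mutation gives roughly half. A low baseline can reveal enhancement.

That recipe may not transfer to my system, so I'll compare 100%, 67% and 25% RNAi culture with vector, on one schedule, before choosing fine or wide steps. Then I'll test flavonoid against solvent below saturation, each with vector controls, even if untreated arrest is only a few percent.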